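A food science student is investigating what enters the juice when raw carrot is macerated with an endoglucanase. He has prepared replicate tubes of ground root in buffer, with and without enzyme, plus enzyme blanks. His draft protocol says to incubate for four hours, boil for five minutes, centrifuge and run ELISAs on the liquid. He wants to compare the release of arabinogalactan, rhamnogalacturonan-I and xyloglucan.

**1. Which step most needs changing, and why?**

The boil should go. In liquid from un-pretreated plant material, a few minutes of heat can remove much of the arabinogalactan and rhamnogalacturonan-I signal. These glycans probably come down with proteins to which they are linked, so even boiling after centrifugation may lose them.

**2. How should he collect the liquid?**

He should ice the tubes for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, and filter cold through low-binding 0.2 µm filters. He should snap-freeze aliquots, keep them at −80 °C, and thaw them on ice to coat at one shared dilution.

**3. Which checks does he need?**

The evidence is thin and comes from grasses, so carrot may differ. He should heat extra no-enzyme controls and accept heat only for antibodies that read the same, within replicate variation, as in unheated controls. He should also coat clarified control liquid containing a little xyloglucan, with and without freshly added enzyme. A drop indicates continued digestion, in which case he should read xyloglucan from a heated aliquot and the pectic glycans from an unheated one.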